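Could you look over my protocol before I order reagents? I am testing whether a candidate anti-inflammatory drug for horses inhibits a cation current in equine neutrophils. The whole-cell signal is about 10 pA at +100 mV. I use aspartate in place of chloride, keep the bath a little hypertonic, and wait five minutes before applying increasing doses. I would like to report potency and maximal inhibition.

Order NPPB and amphotericin. During your wait, dialysis probably activates swelling-type anion channels despite the extra osmolarity. Even gluconate passes through them, so don't count on aspartate. The added current could make complete inhibition look partial.

Start with amphotericin perforated patch, which essentially prevents this activation, and see whether 100 µM NPPB alters your cation signal. If it does, stay with perforated recordings. Otherwise, include it throughout conventional experiments, controls included. This advice comes from mouse and human cells, so compare drug-free time courses in both configurations in yours.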